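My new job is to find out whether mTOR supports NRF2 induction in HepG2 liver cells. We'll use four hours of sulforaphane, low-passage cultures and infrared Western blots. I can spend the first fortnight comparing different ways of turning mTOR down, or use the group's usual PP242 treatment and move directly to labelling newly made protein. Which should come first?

What bothers me about going straight to labelling is that one reagent would be standing in for one biological change. Reagents can change several things, and the outcome doesn't say which mattered. Repeated iodide treatment, meant to clear hydrogen peroxide from petals, also raises their superoxide signal, leaving either as an explanation for altered cell shape. The mechanism there is unknown, so I'm borrowing only the logic.

If PP242 lowers NRF2 by some additional route, I'll overstate mTOR's contribution. Even finding less protein synthesis wouldn't identify the responsible target.

There is a concrete reason to worry. In HEK293T, PP242 can block drug-induced NRF2 accumulation while Torin1, rapamycin and starvation leave it standing. That's probably off-target, and it means I can't argue from NRF2's short half-life to mTORC1. Other groups get mixed results, and for HepG2 I have only a suspicion.

The comparison comes first, then. I'll test vehicle and all four treatments, with and without sulforaphane, starting Torin1 at 250 nM and matching PP242 by phospho-S6K and phospho-4E-BP1. If mTOR is responsible, both active-site inhibitors should reduce induction, and I'll seek genetic confirmation. If only PP242 does, I'll record a probable off-target effect.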